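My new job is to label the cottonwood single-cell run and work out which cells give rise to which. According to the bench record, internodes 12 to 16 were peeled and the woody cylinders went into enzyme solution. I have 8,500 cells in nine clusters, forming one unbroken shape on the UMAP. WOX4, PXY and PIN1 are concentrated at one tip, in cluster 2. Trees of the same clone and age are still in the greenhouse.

It is tempting to start at cluster 2, but most initials probably went out with the peel. Rays express those genes too, so that tip could be where a lineage finishes. Staining near the cambium would not distinguish the possibilities, because rays run through there. I need known endpoints before I choose a direction.

First, I will cut 16-micrometer cryosections from matching internodes and laser-capture three replicates per cell type for RNA sequencing, about 1.6 square millimeters each. Fibers will come from transverse sections and visibly pitted vessels from tangential ones. Rays must come from the middle of tangential sections, away from overlapping fibers, and will take about six times as long.

Next comes the deciding analysis. I will correlate clusters with references over all genes and count shared upregulated genes at adjusted P below 0.05 and twofold enrichment or more. A label needs both to agree.

Then I will check the biology. Rays should show photosynthesis genes, vessels expansins, and fibers strong wall and monolignol programs, although rays express some monolignol genes too. Scarce ANT and PEAR1 would suggest we lost initials and phloem.

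Finally, I will follow endpoint genes backward, looking for distinct ray and fusiform origins. That unbroken UMAP could conceal two lineages with similar intermediates. I expect meristem genes to peak early and wall genes to climb toward vessels and fibers, and I will compare this with serial tangential sections. HD-ZIP III expression can only corroborate it. Without lineage tracing, the paths stay hypothetical.

Other labs report mixed results, so I must check cluster 2 without presuming the answer. If capture fails, photosynthesis expression plus in situ signal following rays tangentially would justify calling it putative ray parenchyma, with arrows toward it. Anything ambiguous gets no label and no arrows.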